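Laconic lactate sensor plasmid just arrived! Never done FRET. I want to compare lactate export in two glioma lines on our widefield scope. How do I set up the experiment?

Load the cells with lactate, wash it out, and compare how quickly the signal recovers.

Transfect in glass-bottomed dishes and image 48 hours later in HEPES saline at 37 °C. Excite near 430 nm and collect mTFP near 480 nm and Venus near 535 nm every five seconds (CFP/YFP FRET filters work). Subtract background and calculate mTFP/Venus, which rises with lactate. Changes are small, so keep illumination low and settings fixed.

Record a baseline, apply 10 mM lactate until it plateaus, then perfuse rapidly with lactate-free saline. Scale each cell between that plateau and its minimum in 10 mM pyruvate. Compare decay rates across three transfections, omitting glucose to limit ongoing production.

Confirm transport with 1 µM AR-C155858, remembering that it spares MCT4. Practise solution changes with dye first, as slow exchange hides differences.

This measures export capacity. A slower line may release just as much, because lactate builds up and drives efflux. That compensation varies between lines, so also measure medium lactate over several hours with glucose.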